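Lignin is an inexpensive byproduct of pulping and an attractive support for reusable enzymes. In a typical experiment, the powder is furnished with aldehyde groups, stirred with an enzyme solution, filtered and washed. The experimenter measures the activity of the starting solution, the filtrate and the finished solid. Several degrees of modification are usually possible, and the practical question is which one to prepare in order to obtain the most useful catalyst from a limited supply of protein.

Begin with a heavily functionalized material, containing about 1.5 mmol of aldehyde per gram. The custom of keeping reactive groups sparse comes from inert supports, where distortion by multiple bonds is the main concern. Lignin also holds protein through its hydrophobic backbone. Leaving more of that backbone exposed can sharply lower activity, probably because adsorption is more damaging than the additional bonds.

1. Where material permits, include a lower and a higher density. Keep contact time and protein loading constant, for example at 5 mg per gram.

2. Prepare a blank carrier by reducing its aldehydes with sodium borohydride before it meets the enzyme. Substantial uptake by this blank demonstrates noncovalent adsorption.

3. Rank the preparations by activity per gram of washed solid. Also report yield, (offered activity − filtrate activity) / offered activity, and recovery, bound specific activity / free specific activity. Yield alone is a poor guide because it can be nearly complete on good and bad carriers alike.

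4. When high yield accompanies poor recovery and strong uptake by the blank, mask the backbone. Incubate the aldehyde carrier overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride and wash. Bind the enzyme ionically for one hour in 10 mM phosphate at pH 8. If covalent attachment is required, graft glucosamine and oxidize it with periodate instead. Ethanol, glycerol and detergents in the binding mixture are unlikely to help.

5. Wash a sample of reversibly bound enzyme with 3 M sodium chloride and then ethanol, following the protein on a gel. Release by ethanol alone indicates residual hydrophobic contacts. Test a separate sample over repeated reactions.

Recovery is commonly below one fifth even after these measures, and some enzymes require a different support. Evidence for the density effect is limited, with no established optimum or benefit beyond 1.9 mmol/g. It should not be assumed for hydrophilic supports or for the many lipases that hydrophobic surfaces activate.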